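Slowness and failure give the same reading to anyone who stops watching too soon. The compound Yoda1 dehydrates red blood cells within minutes in calcium-rich saline, but needs hours in culture medium, probably because calcium is scarcer there. Sampled on the saline timetable, it seems useless.

Likewise, enzymes that burst bacteria are judged by how they clear a cloudy suspension. A weakened variant may idle for an hour and then clear it briskly, so a run timed for the normal enzyme calls it dead. Both timetables belong to a faster case.

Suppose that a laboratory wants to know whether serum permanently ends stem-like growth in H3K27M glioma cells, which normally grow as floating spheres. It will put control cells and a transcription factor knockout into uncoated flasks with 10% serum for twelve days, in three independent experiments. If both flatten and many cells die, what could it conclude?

Only that neither makes spheres by day twelve. Attachment is the quick response here, while sphere regrowth, like the weakened enzyme, has a long lag. In some such lines, controls rebuild spheres after two to three weeks of dying, and knockouts don't. Stopping early would make a temporary change look permanent and the gene look irrelevant.

The laboratory should keep the cultures in serum for at least four to five weeks, put floating cells back when feeding, and count the spheres that return. One further precaution is peculiar to these cells: attached controls can switch the factor off and pass for knockouts, so floating and attached cells must be analysed separately.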